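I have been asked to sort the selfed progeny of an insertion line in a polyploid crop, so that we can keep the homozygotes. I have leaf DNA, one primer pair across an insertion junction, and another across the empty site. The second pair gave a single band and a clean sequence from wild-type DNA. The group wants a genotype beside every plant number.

That clean read only tells me what amplifies when the intact target is available. In a homozygote, both copies are too long to amplify, so a same-sized homeolog may take over and make the plant look hemizygous. I will therefore sequence the empty-site band from the two-band plants themselves and check the bases that distinguish the subgenomes. Homeolog bases mean a probable homozygote and primers that need redesigning. Target bases support hemizygosity. If every read is on target and a dozen or more carriers include no homozygote, I should suspect an abnormal insertion.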